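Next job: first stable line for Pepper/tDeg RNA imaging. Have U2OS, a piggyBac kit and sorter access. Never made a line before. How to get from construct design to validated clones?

I'd make a reporter line first, then add the tagged RNA, which gives you a matched negative control. Allow about three months.

Put tandem mNeonGreen-tDeg under a weak promoter such as miniCMV or UbC, with tDeg at the very C-terminus and separately driven puromycin resistance. Stronger promoters, even EFS, can outpace degradation and leave cells glowing without Pepper. Put the Pepper array in your transcript's 3' UTR in a second vector with blasticidin resistance, ideally doxycycline-inducible. Grow repeats in a stable E. coli strain at 30°C and sequence the whole plasmids.

Test both transiently while running kill curves, around 0.5 to 2 µg/mL puromycin and 2 to 10 µg/mL blasticidin. Transfect mycoplasma-free cells in six-well plates with 1 to 2 µg DNA at about 3:1 transposon to transposase. Select from 48 hours until untransfected cells die, expand for two weeks and freeze the pool. Integration may change which promoter works best, so make a pool with each and keep the one that is nearly dark alone but clearly brightens with transfected Pepper. Repeat the transfection and selection on that pool with the RNA vector.

Correct reporter-only cells are nearly dark, so sorting the brightest enriches for overexpression or broken degrons. From the final induced pool, sort dim to moderate single cells into three 96-well plates with conditioned medium. Keep a bulk sort too, which may suffice if clones struggle.

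Image about 20 clones for mobile, uniform spots that are absent from the reporter-only line. Confirm with smFISH colocalization, check array length by PCR, and bank three clones, retesting after ten passages.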